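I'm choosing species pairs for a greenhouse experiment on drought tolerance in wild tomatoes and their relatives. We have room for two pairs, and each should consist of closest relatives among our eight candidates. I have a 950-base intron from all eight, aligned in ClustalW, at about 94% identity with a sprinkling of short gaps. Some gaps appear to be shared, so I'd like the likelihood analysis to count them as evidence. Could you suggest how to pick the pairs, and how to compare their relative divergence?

Pick the pairs from a tree with gaps treated as missing. Pairing is a question of topology, which is where counting gaps is most easily undone by the aligner. ClustalW tends to close up separate gaps and stack unrelated bases together, even in sequences as alike as yours. A column-based indel model takes each stack as shared ancestry and builds a false history around it. It can thereby forfeit all of its extra accuracy and finish a little behind.

Before you commit bench space, I would do the following.

1. Measure the gaps. The model counts a three-base gap as three events, so many such gaps, or a few very long ones, argue against it for either purpose.
2. Evolve artificial 950-base families on known eight-species trees, with gap lengths like yours.
3. Keep each true alignment, but also remove its gaps and put it through your own ClustalW settings. Tune the rates until these realigned versions have your identity and gap content.
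4. Build trees both ways from both versions, and find the share with the correct topology.
5. Put those shares into 100 × (indel − missing) / max(indel, missing), then bootstrap across the simulated trees. Positive values favor modeling indels. Act on the realigned value, because the true-alignment value promises a benefit that your data may not deliver.
6. Make a separate decision about divergence. Rescale each inferred and generating tree so that its branches average one, and see which method has the lower branch score distance after realignment. With very short gaps, the indel model can remain about a tenth better, so you may well use it for this part.
7. Run both methods on your real intron, and favor well-supported pairs that appear in both trees.

Support for my default is limited to simple simulations, and an edge of a few percent cannot vouch for any one pair. If a pair appears only when gaps are counted, sequence more loci before building the experiment around it.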